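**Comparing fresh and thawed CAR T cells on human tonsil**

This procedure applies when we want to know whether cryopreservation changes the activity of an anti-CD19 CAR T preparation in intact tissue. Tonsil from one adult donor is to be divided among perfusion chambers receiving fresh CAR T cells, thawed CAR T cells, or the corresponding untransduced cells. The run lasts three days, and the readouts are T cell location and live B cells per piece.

1. **Mount in agarose, without sponges.** Set four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C. This step matters most, because sponge-mounted tonsil loses more immune cells and viability, depleting the targets in every arm.
2. **Start the pump after gelling.** Waiting lets the gel secure the pieces. Use 10 mL of medium with IL-2 and IL-7 to support the T cells, and alternate 3 mL infusions and withdrawals at 1 mL/min, separated by five seconds.
3. **Dose the medium at 24 hours.** Each chamber gets one million of its assigned T cells, labeled with CFSE so that they can be told from resident cells.
4. **Do not remove the gel.** CAR T cells reach the embedded tissue and kill B cells there.
5. **Harvest after another 48 hours.** Depletion is measurable by about then.
6. **Section some cubes.** This verifies entry, which normally amounts to a few percent of tissue cells at most.
7. **Count live B cells in the rest.** Location does not demonstrate killing, so score each preparation against its untransduced control.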